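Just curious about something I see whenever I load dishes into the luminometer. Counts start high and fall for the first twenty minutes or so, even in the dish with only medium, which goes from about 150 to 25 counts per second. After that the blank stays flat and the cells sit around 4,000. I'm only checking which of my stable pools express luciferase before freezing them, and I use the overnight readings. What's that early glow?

That's almost certainly phosphorescence, an afterglow from the dish and medium. They absorb room or hood light while you handle them, then release it slowly in the dark, and the detector is sensitive enough to count it. Plastic is the usual source, especially white plastic. Seeing it in the medium-only dish tells you it doesn't need cells or luciferase, and the steady 25 counts per second left afterward is mostly the detector's own background.

Nothing is wrong, and it doesn't affect your screen. The glow is gone long before your overnight readings, and 4,000 counts per second is about 160 times the blank, so those pools are clearly expressing. Leave the first half hour out of any averages and go ahead and freeze them.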